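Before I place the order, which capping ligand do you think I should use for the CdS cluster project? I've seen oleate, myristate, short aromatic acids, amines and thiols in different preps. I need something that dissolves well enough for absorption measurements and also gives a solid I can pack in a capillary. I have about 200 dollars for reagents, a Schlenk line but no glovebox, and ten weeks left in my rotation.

I'd order phenylacetic acid for the solid, plus oleic acid for solution work. Cadmium oleate preparations are well documented, work on a Schlenk line, and give clusters that dissolve readily in toluene or hexane. The catch is a waxy solid, and washing can turn some of it into ordinary quantum dots, which skew structural data. Phenylacetate clusters tend to survive better, though this varies between labs, so check yours. They are less soluble, so start adapting the recipe early. Ask about ordering now, since phenylacetic acid is a regulated precursor.

The alternatives suit different needs:

- Myristate often gives a firmer solid, but may need warming to dissolve.
- Benzoate also suits dry powders or crystals, but development could eat your ten weeks.
- Thiolates such as thiophenolate give robust powders, but they smell and form a different cluster family.
- Amines bind more weakly and can change the cluster structure, so use them only if your target preparation does.

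Buy a small bottle of phenylacetic acid and about 100 mL of oleic acid in the grade your procedure specifies. Borrow solvents if possible, leaving money for cadmium oxide and the sulfur source. Weigh the oxide in a hood, since its dust is highly toxic.

Reproduce one published oleate preparation unchanged, then swap the acid. Precipitate from toluene with acetone or methyl acetate, sparingly because overwashing strips ligands, and vacuum dry briefly. Check the absorption after every wash and before measuring: a new long-wavelength tail suggests dots, while a shift between 311 and 322 nm is an isomer change, which temperature can drive even in powder. Oleate solid that passes is a fine fallback. If it stays sticky, press the end of a 1 mm polyimide tube into it and push it along with a wire.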